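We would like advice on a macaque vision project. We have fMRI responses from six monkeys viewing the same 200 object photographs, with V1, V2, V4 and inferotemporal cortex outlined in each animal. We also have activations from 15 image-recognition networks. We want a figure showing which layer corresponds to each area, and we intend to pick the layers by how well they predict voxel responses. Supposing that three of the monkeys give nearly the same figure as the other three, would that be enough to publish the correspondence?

Matching figures would show that your procedure is repeatable, but would leave open whether another similarity metric draws a different figure. In time-averaged fMRI of human auditory cortex, it does. Regression and representational similarity analysis (RSA) each give group-average layer assignments that replicate closely across networks and regions for the same sounds, while agreeing only weakly with one another. The size of that disagreement in monkey vision isn't established, so measure it in your data instead of assuming that it is absent.

Start with your planned analysis. Within each animal, fit cross-validated ridge regressions from each layer's activations to each voxel. Give the voxel the layer with the greatest noise-corrected explained variance, and summarise each area by its median.

Next, repeat the assignment with RSA. After z-scoring units and voxels, calculate the dissimilarity of every pair of photographs as one minus the Pearson correlation of their response patterns. Give each area the layer whose dissimilarities best match its own by Spearman correlation.

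Put every choice on a scale from 0 for the first layer to 1 for the last, and average over animals. Your 15 networks and four areas provide 60 depths per metric.

The comparison that matters most takes three correlations over those 60 values. Correlate one trio of monkeys with the other under regression, do the same under RSA, and then correlate regression with RSA. If the third number lies well below the first two, your map depends on the metric, and adding animals will not remove that systematic difference.

Finally, test the depth differences between areas, paired within network, once for each metric. An ordering such as inferotemporal cortex lying deeper than V1 belongs in your conclusions if both tests support it.

Publish the figure with one panel per metric, attribute exact layers to the panel they come from, and write the abstract around the ordering that the panels share.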